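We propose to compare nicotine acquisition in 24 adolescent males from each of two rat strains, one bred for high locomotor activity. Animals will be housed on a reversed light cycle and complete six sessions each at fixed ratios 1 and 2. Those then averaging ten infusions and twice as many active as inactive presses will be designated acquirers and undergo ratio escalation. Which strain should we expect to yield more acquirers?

Review: My concern is that a lasting label is assigned on one early date. Whenever groups progress at different rates, a deadline that suits the faster makes the slower look incapable. Prion-infected brain slices from normal mice appear spared if examined on the schedule for slices overproducing prion protein, although they do lose neurons months later.

The corresponding slow outcome here is lever preference. Active rats may obtain plenty of nicotine without it, probably because pressing everything works when infusions are cheap. Activity alone does not tell us which strain will lead, but if the calmer one does, its margin may overstate any difference in eventual acquisition. The evidence is limited, and I cannot promise that the gap will close.

Please add concurrent saline groups for both strains, with identical cues and schedules. Replace ten infusions with their mean + t × SD/√n, the upper 95% confidence limit, for the same three sessions. Rats above it that fail only discrimination should enter escalation and count as late acquirers on reaching 2:1 in a prespecified window. Report acquisition after each low ratio, and again with these animals included.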